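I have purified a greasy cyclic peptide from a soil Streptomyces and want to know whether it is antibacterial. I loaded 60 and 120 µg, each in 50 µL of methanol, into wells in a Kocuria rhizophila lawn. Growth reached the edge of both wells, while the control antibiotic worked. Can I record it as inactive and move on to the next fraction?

A hydrophobic peptide's zone can be largest at a low dose and absent at ten times that dose, so your blanks do not establish inactivity. How often this happens is unknown, but checking is cheap. From the same stock, load 0.05, 0.5, 5, 60 and 120 µg side by side, each in 50 µL of methanol, with a solvent control. If any well inhibits, work outward in twofold steps to find where activity begins and ends. Report the lowest active, best and highest active doses, and show the blanks too.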